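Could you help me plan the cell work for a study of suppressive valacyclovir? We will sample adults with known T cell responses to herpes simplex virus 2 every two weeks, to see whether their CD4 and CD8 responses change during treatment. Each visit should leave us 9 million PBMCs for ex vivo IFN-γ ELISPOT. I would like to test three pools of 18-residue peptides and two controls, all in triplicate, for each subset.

Do one anti-CD8 separation per visit and assay both the bound and unbound cells. You need 15 wells per subset. This provides 18, whereas two depletions provide nine. For responses like yours, CD8 cells carrying M-450 Dynabeads yield about the same counts as CD4-depleted PBMCs. Selected CD4 cells lose signal, so do not swap antibodies.

1. Count the PBMCs and mix with about five washed beads per expected CD8 cell at 4°C for 20 minutes.
2. Using the magnet, recover the unbound cells for CD4 testing and confirm over 95% CD8 depletion.
3. Wash the bound cells twice, leaving the beads attached.
4. Take up each fraction in 1.8 ml and plate 100 µl per well.
5. Use 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4. Each subset loses spots at the other's dose.
6. Incubate for 24 hours and report per 500,000 starting PBMCs.

Equivalence near the detection limit is unsettled, so compare both CD8 preparations beforehand if you need to follow very faint responses. For clear responses, use this procedure from baseline onward.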